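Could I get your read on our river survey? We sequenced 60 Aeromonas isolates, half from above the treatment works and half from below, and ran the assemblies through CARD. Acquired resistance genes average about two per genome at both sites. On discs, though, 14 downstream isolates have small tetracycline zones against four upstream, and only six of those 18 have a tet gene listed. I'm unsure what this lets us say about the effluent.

You can say that reduced tetracycline susceptibility was more common downstream, at 47% against 13% (Fisher's exact p about 0.01, if the isolates are independent). That is consistent with an effluent effect, but one site on each side cannot establish the cause. The similar gene averages don't contradict it, because a total can easily hide a difference in one drug class.

I would first resolve the twelve unexplained isolates and check the comparison, in this order.

1. Look for missed genes. CARD's RGI reports only Perfect and Strict hits by default, so it can drop real variants. Rerun with --include_loose and cross-check with AMRFinderPlus, looking especially for full-length, high-identity tet(E) and tet(A). Also check that your two genes per genome aren't the chromosomal beta-lactamases typical of Aeromonas.

2. Confirm the phenotype. Plot all 60 zone diameters. If the twelve sit with the six tet carriers, a missed gene is likely, whereas borderline zones suggest test variation. Repeat those or run MICs, with E. coli ATCC 25922 as the control and CLSI M45 criteria.

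3. Map reads to tet references for any still unexplained, since plasmid genes can be split or lost in assembly. If that is negative, resequence from a culture confirmed as resistant before pursuing efflux or permeability changes.

4. Check species and clonality using average nucleotide identity and SNP distances. Fourteen copies of one clone mean much less than fourteen different strains, so repeat the comparison counting each clone once per sample.

To implicate the works, sample the effluent itself and several points on either side, on at least three dates. Plating with and without tetracycline gives you the resistant fraction from far more colonies, at little cost.

For now, I would write: "Reduced tetracycline susceptibility was more frequent downstream (14/30 versus 4/30). Initial screening identified tet genes in six of these 18 isolates, and the contribution of the effluent remains to be established."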